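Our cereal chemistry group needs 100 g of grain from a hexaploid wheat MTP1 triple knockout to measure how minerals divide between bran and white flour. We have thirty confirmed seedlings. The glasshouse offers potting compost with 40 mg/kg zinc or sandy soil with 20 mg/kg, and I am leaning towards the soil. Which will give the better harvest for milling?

Wheat relies on MTP1 to hold surplus zinc in its stem nodes, and without it ordinary supplies poison both male and female floral organs. Expect no harvest from either medium, even though plants may reach full height in the soil. Instead, rinse the seedlings' roots completely clean and grow them in 1:1 sand and perlite. Apply full nutrient solution with just 0.005 µM zinc sulfate three times a week through ripening. This is little tested, so compare seed set with wild-type siblings. Your flour values will reflect zinc-restricted growth.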